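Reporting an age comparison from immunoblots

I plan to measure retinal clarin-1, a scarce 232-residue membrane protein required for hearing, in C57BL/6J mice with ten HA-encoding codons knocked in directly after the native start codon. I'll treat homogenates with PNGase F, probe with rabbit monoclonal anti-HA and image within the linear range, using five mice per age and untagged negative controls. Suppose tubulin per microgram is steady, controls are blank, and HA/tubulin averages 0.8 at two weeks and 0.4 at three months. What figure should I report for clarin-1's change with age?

The comparison is between the same tagged protein at two ages, so any constant factor, such as antibody affinity or transfer efficiency, cancels in the ratio. PNGase F removes differences in N-glycosylation that could spread the signal unevenly, blank untagged controls establish specificity, and steady tubulin per microgram supports the denominator.

One concern is that the tag could alter clarin-1's function or stability, making it a poor proxy for the native protein. A constant effect on abundance would cancel, however. To create the whole result, the tag would have to reduce abundance twice as much at three months as at two weeks, for example by causing progressive loss of the expressing cells. That is unlikely here. The tag is short, expression is driven from the native locus, and even mice lacking clarin-1 show little retinal degeneration despite their hearing loss. Normal hearing would be reassuring evidence of function, but the calculation does not depend on it.

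A second concern is that an N-terminal tag could be lost through processing. Clarin-1 is generally understood to be a four-pass membrane protein with a short cytoplasmic N-terminus, which should retain the tag. Any loss would also have to differ substantially between ages to distort the ratio, and nothing given suggests that.

The figure to report is 0.4/0.8 = 0.5, or a decrease of about 50% from two weeks to three months, with a confidence interval from the five mice per age. It should be described as HA-tagged clarin-1 relative to tubulin in retinal homogenates, which here also means about half as much per microgram of retinal protein.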